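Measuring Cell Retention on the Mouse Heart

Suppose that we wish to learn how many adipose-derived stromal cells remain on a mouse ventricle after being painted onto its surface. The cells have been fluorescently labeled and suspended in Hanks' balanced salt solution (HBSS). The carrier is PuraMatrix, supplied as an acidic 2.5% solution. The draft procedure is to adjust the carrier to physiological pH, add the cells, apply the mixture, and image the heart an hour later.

The pH adjustment is the step to remove. NaOH clumps this peptide and increases cell death. Sonicating the clumps rescues viability, but the product slips off a beating heart within an hour, even if it clings to glass. Instead, mix the HBSS suspension with an equal volume of unneutralized peptide in 10% sucrose, giving 0.8–1.0% final peptide, and apply it promptly. Stromal cells generally tolerate the resulting pH of 4–5 for an hour. For this cell source, confirm survival against saline at 10 and 60 minutes, and judge adhesion on the heart itself.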